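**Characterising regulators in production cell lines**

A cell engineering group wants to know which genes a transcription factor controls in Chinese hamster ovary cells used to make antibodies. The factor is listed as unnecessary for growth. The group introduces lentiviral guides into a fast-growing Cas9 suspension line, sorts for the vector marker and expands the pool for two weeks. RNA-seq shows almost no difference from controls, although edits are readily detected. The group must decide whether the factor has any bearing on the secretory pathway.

A two-week sample describes what the culture has become. It cannot establish what happened when the factor was first lost. Dividing pools can show extensive changes three to five days after guide delivery and look normal by the end of the first week. Possible reasons include overgrowth by marker-positive cells that still make functional protein and adaptation of the null cells. A non-essential listing rules out neither.

The most useful change is to collect RNA sooner, as follows.

1. Sample a fresh transduction on days 2, 3, 4, 5 and 7, with controls of the same age. Guides take about a day to be expressed, after which existing protein must decay. Where a pilot is impractical, use day 4, or day 2 for a gene needed for growth.
2. Record the marker-positive fraction, normalised to a Cas9-free culture, together with frameshift frequency and protein level.
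3. Use three guides separately, eight replicates of a few hundred sorted cells, and non-targeting and safe-locus cutting controls. Such small samples remove the need for expansion.
4. Call changes at FDR below 0.1 and absolute log2 fold change above 0.2. The cutoffs are lenient because an r-fold change in a null fraction f appears as roughly 1 − f + fr. A doubling in 30% of cells is only a 1.3-fold rise overall.
5. Select the first day with a reproducible response before cells are lost. Verify it across guides, neighbouring days and an independent transduction.

If the response wanes along with the frameshifts, suspect selection. If it wanes despite continued protein loss, suspect compensation.

This schedule rests on limited evidence from mouse cells, and experience elsewhere is mixed, so test it in the hamster line. Stable protein or slower growth will shift the window. The two-week profile remains useful for describing the adapted culture, but it leaves the factor's role in secretion unresolved.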